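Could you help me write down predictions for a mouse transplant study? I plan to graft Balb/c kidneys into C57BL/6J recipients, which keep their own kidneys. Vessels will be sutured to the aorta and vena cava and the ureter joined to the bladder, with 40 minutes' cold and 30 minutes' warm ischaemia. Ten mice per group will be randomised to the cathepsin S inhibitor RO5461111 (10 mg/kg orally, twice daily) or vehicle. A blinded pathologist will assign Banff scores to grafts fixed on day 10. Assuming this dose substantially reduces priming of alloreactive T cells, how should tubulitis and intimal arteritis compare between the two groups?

If I imagine this study wrongly showing no benefit despite sound randomisation and blinding, where would I look? My first thought is the retained native kidneys, which keep a mouse well even if its graft thromboses or its ureter blocks. Such damage could obscure rejection. But it would have to affect many grafts to erase the comparison, and infarction or hydronephrosis is visible at harvest. I would set those exclusions beforehand. The ischaemia is moderate and shared by both groups, so it should mostly add background injury.

Next I wonder about a ceiling. This is a full MHC mismatch, and Banff grades reflect the worst lesions, so residual T cells could keep scores high. Donor antigen-presenting cells and CD8 responses might partly escape cathepsin S inhibition. Still, the premise is that alloreactive priming falls substantially, and day 10 is early enough for that to show as fewer infiltrating cells. I expect this to limit the difference without erasing it.

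Finally, mouse sections contain few arteries, so focal arteritis can be missed. That makes its score noisier in both groups, and examining several levels should be enough to manage it.

Both lesions depend heavily on primed T cells invading the graft, so I would predict lower tubulitis (t) and intimal arteritis (v) scores with RO5461111 than with vehicle. Vehicle grafts should show marked acute cellular rejection, while treated grafts should show milder, persisting rejection. I would expect tubulitis to be the more reliably measured of the two.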